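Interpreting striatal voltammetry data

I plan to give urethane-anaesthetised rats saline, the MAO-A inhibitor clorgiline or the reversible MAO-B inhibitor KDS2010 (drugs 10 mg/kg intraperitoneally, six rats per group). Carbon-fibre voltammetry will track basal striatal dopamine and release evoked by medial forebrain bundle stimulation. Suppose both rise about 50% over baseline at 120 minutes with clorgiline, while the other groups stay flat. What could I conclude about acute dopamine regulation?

We are making two comparisons, each rat against its own baseline and each drug against saline. The first cancels differences in electrode sensitivity and placement. The second accounts for drift, prolonged anaesthesia and repeated stimulation. What survives both is anything a drug changes besides dopamine.

With clorgiline, that includes the chemical background. DOPAC falls while 3-methoxytyramine and serotonin rise, and neither saline nor a dopamine calibration reproduces this. Could these account for a 50% increase? Falling DOPAC would, if anything, lower the signal, and striatal serotonin is comparatively sparse. Accumulating 3-methoxytyramine could contribute to the basal reading, depending on the waveform, so we should check its response before treating that percentage as exact. However, slow accumulation largely subtracts out of a seconds-long evoked transient. Since that rises too, a real dopamine increase is the likeliest reading.

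Next, KDS2010 differs from clorgiline in being reversible. Could its effect wear off, or could dopamine displace it? To give us a flat trace throughout, inhibition would have to be weak for essentially the whole two hours. That is unlikely for a potent, selective, brain-penetrant inhibitor at 10 mg/kg, and displacement would require a large substrate build-up for which we see no sign. An off-target action would have to cancel a dopamine rise in both basal and evoked measurements, with matching size and timing. Nothing here suggests such a coincidence.

We can therefore conclude that MAO-A is the main isoform acutely restraining basal and evoked striatal dopamine in these rats, while MAO-B inhibition has no detectable effect over two hours. The larger evoked signal fits more dopamine being spared for vesicular release, and need not mean slower extracellular clearance, which mainly depends on the transporter. MAO-B could still matter with chronic treatment, in disease or in other species.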